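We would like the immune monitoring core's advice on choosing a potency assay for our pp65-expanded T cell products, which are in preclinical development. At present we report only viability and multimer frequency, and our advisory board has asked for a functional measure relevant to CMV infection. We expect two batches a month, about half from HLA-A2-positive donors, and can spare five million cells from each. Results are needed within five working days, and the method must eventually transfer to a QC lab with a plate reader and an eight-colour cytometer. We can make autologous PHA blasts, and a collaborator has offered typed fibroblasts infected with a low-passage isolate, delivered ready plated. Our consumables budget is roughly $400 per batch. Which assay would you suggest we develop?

We suggest intracellular cytokine staining against autologous PHA blasts pulsed with an overlapping pp65 peptide pool. It covers every donor regardless of HLA type, takes two days and should cost roughly $200 to $300 per batch.

1. Make and freeze blasts during product manufacture. Rest thawed cells overnight before testing.
2. Dye-label the blasts, pulse for one to two hours with 15-mers at 1 µg/mL per peptide, and wash.
3. Combine 200,000 product cells 1:1 with pulsed or DMSO-treated blasts in triplicate. With product-only and PMA/ionomycin triplicates, this uses 2.4 million cells, leaving enough for a repeat.
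4. Incubate for six hours with anti-CD107a, adding brefeldin A and monensin after the first hour.
5. Stain for viability, CD3, CD4, CD8, IFN-gamma and TNF. CD107a and the target dye complete your eight colours.
6. Report the background-subtracted percentage of T cells making both cytokines, with CD107a as supporting data.

Freeze a large reference batch now to include in every run and support the QC transfer. Aim for a between-run CV below about 20 to 25%, and set provisional specifications after around ten batches.

We would use the infected fibroblasts to characterise a few HLA-matched batches, which addresses your board's interest in real infection. They are a poor release test because CMV downregulates class I unevenly across alleles, so a good product could fail through its HLA type or a variable infection. With a low-passage isolate, A2-restricted pp65 responses may be at background if T cells are first added two days after infection. This varies between labs, so pilot timing and virus dose with your collaborator first. Include mock, mismatched and peptide-pulsed infected targets, plus pp65-rich AD169 as a positive control, so that a weak response is interpretable.

If QC would struggle with flow gating, an overnight IFN-gamma ELISA on the same co-culture, without secretion inhibitors, transfers more easily, although you lose responder frequency. If regulators want direct killing, add a four-hour calcein release assay with pulsed and unpulsed blasts at effector-to-target ratios from 20:1 to 2.5:1, provided the reader measures fluorescence.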